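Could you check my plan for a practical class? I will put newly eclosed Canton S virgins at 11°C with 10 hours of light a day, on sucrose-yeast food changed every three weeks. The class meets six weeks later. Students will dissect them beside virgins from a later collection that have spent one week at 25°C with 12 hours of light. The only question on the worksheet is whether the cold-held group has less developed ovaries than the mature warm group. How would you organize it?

Most people would dissect both groups on the day of the class and compare them, and that is the right plan here.

The date needs more thought when an experiment requires nearly yolk-free flies or aims to measure the deepest arrest. Canton S reaches that state only briefly, with under a tenth of females yolky at three weeks and about half by six. For such work you would follow each strain over time before choosing a day. Your worksheet asks only whether the cold group lags behind mature warm females. All the warm females should have yolk, so the cold group will still be clearly behind at six weeks.

1. Collect the cold group at 3–6 hours old and distribute them at random among at least four vials of about ten. Set up more if the class needs them.
2. Keep them on your planned light and temperature settings, and change the food at three weeks.
3. One week before the class, start the same number of vials of fresh virgins at 25°C.
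4. On the day, have someone code the vials so that students do not know which group they are scoring.
5. Ask students to record the most advanced oocyte stage in each female, and to count her as yolky if it is stage 8 or higher. The stages add useful detail, because a female with one yolky oocyte otherwise counts the same as one full of eggs.
6. Provide a few newly eclosed females to show what an ovary without yolk looks like.
7. Reveal the codes, calculate the yolky fraction for each vial, and compare the fractions and stages between groups.

Expect yolk in around half of the cold females and in all the warm ones. That difference answers the worksheet's question without any extra dissection dates, so keep your six-week schedule.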